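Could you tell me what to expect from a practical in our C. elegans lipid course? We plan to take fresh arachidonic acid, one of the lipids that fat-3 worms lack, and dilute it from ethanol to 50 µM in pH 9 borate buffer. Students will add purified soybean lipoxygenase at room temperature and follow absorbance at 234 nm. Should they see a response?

They should, provided the lipid meets its target, since agents held behind a barrier can look inactive. Some greasy insecticides seem harmless to waxy insects without surfactant, probably because too little gets in. Your reagent and dose recall a similar failure: mixed into food at seeding, the free acid doesn't reduce dauers in daf-7;fat-3 worms, though its methyl ester does, presumably by crossing membranes better.

That explanation requires a membrane to cross, and your cuvette has none. Enzyme and substrate share one solution, and the free acid is a standard substrate. Use it as planned, blank before adding enzyme, and expect absorbance to rise as the conjugated product forms.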